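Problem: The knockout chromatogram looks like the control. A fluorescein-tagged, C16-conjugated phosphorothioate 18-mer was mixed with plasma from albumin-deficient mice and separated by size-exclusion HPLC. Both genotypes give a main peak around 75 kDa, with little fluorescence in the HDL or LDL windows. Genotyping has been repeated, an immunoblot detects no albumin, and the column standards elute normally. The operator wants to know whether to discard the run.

Keep the run. An albumin-sized peak does not establish albumin binding, and lipoproteins need not inherit the conjugate. Phosphorothioate backbones bind tightly to histidine-rich glycoprotein (HRG), which is similar in size and can outcompete lipoproteins despite being scarce. Measure conjugated and unconjugated Kd values for HRG, transferrin and lipoproteins. Divide each carrier's binding-site concentration in knockout plasma by its Kd for the conjugate, and expect most signal where these weights sum highest. Evidence for HRG as the carrier is thin, so check that depleting it lowers the peak and restoring it reverses the loss.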